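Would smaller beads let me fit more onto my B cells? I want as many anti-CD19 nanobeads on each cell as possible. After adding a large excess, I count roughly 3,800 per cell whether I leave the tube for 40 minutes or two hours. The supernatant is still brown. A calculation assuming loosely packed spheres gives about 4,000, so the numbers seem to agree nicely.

Your present beads may have filled only half the available room. Packing estimates shift severalfold with the assumptions, and brown supernatant may contain mostly poor binders after the good ones have gone. That mechanism is unconfirmed, but you can easily check for spare capacity.

Spin down, remove the old suspension, and add unused beads for another cold half-hour. Carry parallel tubes through one to five such rounds, wash twice, and count. Your maximum is where the count stops climbing. Include CD19-negative cells, since nonspecific sticking also builds up with each round.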